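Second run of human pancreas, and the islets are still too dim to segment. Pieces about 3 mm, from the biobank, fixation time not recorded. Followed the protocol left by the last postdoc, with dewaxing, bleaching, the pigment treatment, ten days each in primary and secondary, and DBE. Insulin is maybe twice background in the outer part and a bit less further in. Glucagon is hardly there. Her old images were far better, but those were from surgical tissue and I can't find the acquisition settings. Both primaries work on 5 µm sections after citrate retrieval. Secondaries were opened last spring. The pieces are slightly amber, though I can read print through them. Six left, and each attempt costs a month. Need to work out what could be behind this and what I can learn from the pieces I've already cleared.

My best bet is epitope masking. Both primaries work after citrate retrieval, this protocol has none, and her surgical tissue was probably fixed more briefly. Weak outer staining makes penetration secondary, and slight amber colour is unlikely to explain it.

Next is the pigment treatment, if it's copper and actually went on after staining, when it can dim the bound dyes. In that case I'll move it before the antibodies or drop it. The effect varies between labs and thin sections can understate it, so I'd check on cleared slices. Bleaching could also damage the epitopes. Old secondaries and imaging settings come last.

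I'll take one cleared piece back through methanol to PBS, cut sections across it and image some untouched. Bright islets would point to the imaging. Others get fresh secondary alone, both antibodies again, or citrate followed by both. Recovery with secondary alone suggests dye loss or a bad secondary, recovery with both suggests too little primary, and recovery only after citrate means masking. Meanwhile, known good 5 µm sections can test retrieval, bleaching, pigment treatment and old versus fresh secondary separately. That takes about a week.

The six stay untouched until then. If retrieval wins, I'll use 1 mm slices of the other cleared material, with glucagon in 647, before committing one. I'll try 10 to 30% formic acid for three hours alongside citrate at pH 6 and 80°C for an hour, since heating can destroy thick pieces. Failing that, I'll use 300 to 500 µm slices on the confocal. Her raw files may still hold the acquisition settings in their metadata.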